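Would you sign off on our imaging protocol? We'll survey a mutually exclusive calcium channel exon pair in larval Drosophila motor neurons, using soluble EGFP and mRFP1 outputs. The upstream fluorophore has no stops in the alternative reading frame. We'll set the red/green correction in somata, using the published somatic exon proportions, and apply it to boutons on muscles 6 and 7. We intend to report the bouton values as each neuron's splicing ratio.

People often worry that the upstream fluorophore will terminate translation before the second is reached, but your open alternative frame takes care of that.

The weak point is carrying a calibration from one location to another. Doing so assumes that the instrument responds alike in both, and reporting the result for the whole cell further assumes that the measured mixture is uniform. One corrected number can't reveal which assumption has failed.

For you, the transfer is from soma to bouton. In these neurons, the dominant exon's reporter takes a larger share at terminals. This rests on one gene and has no known mechanism, but I'd expect your bouton values to suggest more one-sided splicing than the somata would. You would also have no way to separate that from a local change in fluorophore brightness.

I wouldn't sign yet. Solubility doesn't make the ratio the same throughout the neuron, so each compartment needs its own calibration, independent of published proportions. Make the reciprocal construct, checking its upstream reading frame too, and image somata and boutons with both at constant settings.

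With R1 as red/green when exon B is red, and R2 as green/red when B is green, sqrt(R1/R2) gives red's relative detection efficiency and sqrt(R1 × R2) gives the molar B:A reporter ratio. Next, take log2 of bouton B/A over somatic B/A for each construct. The mean of those two values estimates the color-independent shift, and half their difference estimates the color effect. Report bouton values as such, and compare them only with other boutons.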